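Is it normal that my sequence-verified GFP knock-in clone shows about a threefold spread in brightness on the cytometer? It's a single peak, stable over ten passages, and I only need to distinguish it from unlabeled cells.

Yes, that's normal. A threefold spread within a single peak is typical of a clonal line. Genetically identical cells differ in size, cell cycle stage and recent transcription, and the cytometer adds some spread of its own. With a verified sequence and a stable profile over ten passages, there's no reason to reclone or troubleshoot.

What matters for your purpose is separation from the unlabeled cells. Run the parental line at the same settings, gate on live singlets, and put the GFP boundary in the gap between the two populations. If the gap is narrow, set it so that about 0.1% of parental cells score positive, and check how much of your clone falls below it. Plotting GFP against a neighboring channel, such as PE, helps distinguish dim positives from autofluorescence.

If you'll be mixing the two, run a 50:50 mixture once to check that you recover the expected proportions. Keep the singlet gate tight, because a green cell stuck to an unlabeled one counts as green. If you fix samples, use formaldehyde, since alcohol fixation can destroy much of the GFP signal.

Freeze a few vials now and carry on with your experiments. I'd only look again if a second peak or a growing negative population appeared.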